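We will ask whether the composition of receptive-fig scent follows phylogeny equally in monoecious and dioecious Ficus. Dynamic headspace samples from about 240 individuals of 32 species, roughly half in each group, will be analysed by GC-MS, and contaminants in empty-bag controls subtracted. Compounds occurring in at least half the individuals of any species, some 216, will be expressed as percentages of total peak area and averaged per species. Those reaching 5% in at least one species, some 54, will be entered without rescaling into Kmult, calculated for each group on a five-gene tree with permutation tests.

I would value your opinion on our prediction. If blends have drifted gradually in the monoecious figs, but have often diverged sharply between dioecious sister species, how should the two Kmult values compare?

Kmult compares the distribution of multivariate variation across a tree with that expected under Brownian motion. Gradual drift gives values near one, whereas large differences between close relatives push it towards zero.

One concern is that retaining 54 of 216 compounds could create or conceal signal. Without rescaling, however, each compound contributes according to its variance in percentage points. A major compound with a standard deviation of 15 points contributes 900 times as much as a minor one with a standard deviation of 0.5. The excluded compounds never reach 5% in any species, and most probably lie far below that, so even together they are unlikely to carry enough variance to reverse a clear contrast. Including them should give similar values. The result describes proportional composition, although trace compounds may still matter to pollinators.

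Another concern is that noisy species means or underestimated short branches can make sisters look excessively divergent and lower K. To reverse the ranking, this would have to affect the monoecious group much more strongly. With seven or eight individuals per species on average, a common method and one five-gene tree, nothing suggests such an imbalance.

Kmult should therefore be higher in the monoecious figs, plausibly approaching one and significant by permutation, and lower in the dioecious figs, probably well below one and possibly indistinguishable from shuffled tips. With about 16 species per group, both estimates will be imprecise, so a formal claim that they differ should rest on the difference itself and its uncertainty.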